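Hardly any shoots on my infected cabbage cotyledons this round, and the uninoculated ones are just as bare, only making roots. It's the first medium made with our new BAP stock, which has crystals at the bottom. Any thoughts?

The BAP stock is the likely culprit. If it has crystallised, your medium got too little cytokinin, leaving the auxin to drive rooting. The bare controls also point away from Agrobacterium.

Make a fresh 1 mg/mL stock, dissolving the powder completely in a little 1 M NaOH before slowly adding water to volume. If it precipitates, it needs slightly more alkali. Check for crystals before each use, especially after refrigeration, and set the medium's pH after adding it.

Trim the roots off any green explants and move them to fresh medium now, but resow too, since they lose competence with age. Include uninoculated controls, which should bud in two to three weeks. If they still only root, check the auxin concentration and whether any usual silver nitrate was missed.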